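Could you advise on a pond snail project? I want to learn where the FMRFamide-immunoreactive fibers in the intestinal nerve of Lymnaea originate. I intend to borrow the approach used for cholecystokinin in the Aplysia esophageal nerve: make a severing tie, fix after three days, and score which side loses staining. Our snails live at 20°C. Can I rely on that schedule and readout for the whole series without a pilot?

No. Fading at three days on the side cut off from the cell bodies holds for that Aplysia peptide and nerve near 15°C, but is not established for yours.

Run a pilot, fixing some snails at three days and others later. Measure mean intensity on both sides of the tie against intact nerves at identical imaging settings. Score both dimming and brightening, since a nerve can lose staining without any buildup. Use the interval that gives a consistent change, then backfill away from a faded side, or toward a brightened one, and immunostain to find the cell bodies.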